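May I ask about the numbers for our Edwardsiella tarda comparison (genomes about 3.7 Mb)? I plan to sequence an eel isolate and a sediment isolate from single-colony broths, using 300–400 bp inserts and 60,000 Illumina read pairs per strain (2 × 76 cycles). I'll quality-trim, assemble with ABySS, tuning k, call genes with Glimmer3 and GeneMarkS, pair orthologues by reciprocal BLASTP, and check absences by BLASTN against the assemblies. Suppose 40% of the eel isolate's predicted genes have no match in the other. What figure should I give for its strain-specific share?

A failed BLAST search shows that a sequence is missing from the other assembly. That can happen because the organism lacks it or because it was never assembled, so the first thing to establish is how complete the assemblies can be.

Each strain receives 60,000 × 2 × 76 bases, or about 9.1 Mb. Over 3.7 Mb, that is only 2.5-fold coverage before trimming. Even with perfectly random sampling, roughly 8–9% of bases would never be read. The loss at assembly is much greater, because ABySS needs overlapping k-mers. At k = 31, each read supplies 46 of them, giving k-mer coverage of about 1.5. Roughly 22% of genomic k-mers would be unseen and another 33% seen only once, making them hard to distinguish from errors. Tuning k cannot supply the missing data. The result would be short fragments, with much of each genome discarded and many genes truncated.

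Now suppose the isolates were identical. Each assembly would recover a different, largely random part of the same genome, and many genes called in one would have no match in the other. That alone could plausibly produce 40%. The BLASTN check would rescue some missed gene calls, but it searches the same incomplete assemblies. Real differences are also plausible, since isolates identified as E. tarda can be quite divergent, but this comparison cannot separate them from the missing sequence.

No strain-specific share should therefore be given from these data. The 40% is probably a substantial overestimate and cannot be reliably corrected. Sequence about 1.2–2.5 million pairs per strain, giving roughly 50–100-fold coverage, and check that assembly sizes approach 3.7 Mb and that conserved single-copy genes are nearly all recovered. Then confirm each absence by mapping the other strain's raw reads to the gene, and calculate the share from those confirmed absences.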